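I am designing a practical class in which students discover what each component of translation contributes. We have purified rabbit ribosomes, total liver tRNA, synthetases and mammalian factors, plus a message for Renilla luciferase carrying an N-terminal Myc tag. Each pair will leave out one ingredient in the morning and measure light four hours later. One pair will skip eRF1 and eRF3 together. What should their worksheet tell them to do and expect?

Give that pair a Western blot, because their tube may shine almost as brightly as the complete one. Over hours, ribosomes can apparently get past an unrecognized stop and produce lengthened, working enzyme.

Have them load three lanes: complete, factor-free, and factor-free treated with RNase A. Probe for Myc on a gel able to separate the predicted tail, allowing 0.11 kDa for each additional codon. Slower bands surviving digestion point to extended protein and reveal the need for release factors.

Reports are inconsistent and the evidence is from human components, so rehearse with your rabbit mixture first.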